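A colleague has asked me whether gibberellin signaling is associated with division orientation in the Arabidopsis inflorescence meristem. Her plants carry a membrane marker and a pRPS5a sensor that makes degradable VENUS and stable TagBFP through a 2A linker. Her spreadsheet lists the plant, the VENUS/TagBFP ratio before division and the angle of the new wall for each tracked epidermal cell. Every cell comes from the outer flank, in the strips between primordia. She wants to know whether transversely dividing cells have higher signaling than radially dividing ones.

These numbers arise because both fluorescent proteins are translated from one message, after which gibberellin perception removes the VENUS fusion and spares TagBFP. A smaller ratio ordinarily means stronger signaling.

I remember one place where that reading can fail. At the center of the inflorescence meristem, pRPS5a-driven VENUS-2A-TagBFP has a reduced ratio with no degron attached. If her table mixed stem cells with flank cells, I would need to map a nondegradable line first, because position alone could make one division class look more responsive.

However, she tracked only the outer flank between primordia. The baseline for this promoter and fluorophore pair is essentially flat there, and neither class contains any central cells. There is nothing for that correction to remove, so I will use her ratios as they stand.

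I will fix the angle cutoffs first, classify the divisions, and calculate the difference in median ratio between classes within each meristem. Plants will be the replicates for the confidence interval. Lower ratios in transversely dividing cells would support the association she is asking about.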